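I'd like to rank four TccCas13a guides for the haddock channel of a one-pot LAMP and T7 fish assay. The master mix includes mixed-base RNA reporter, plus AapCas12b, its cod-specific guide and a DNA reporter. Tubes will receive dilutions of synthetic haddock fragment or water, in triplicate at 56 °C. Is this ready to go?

A second nuclease beside your reporter raises the question of who does the cutting, since any enzyme that accepts a substrate adds to its signal. AapCas12b can attack mixed-base RNA, while sparing poly(U), and so make cod look like haddock. Not every lab sees this, which is why assays meant for unknown fish need a cod-only check.

However, that activity begins only after Cas12b recognises its own target. Your tubes contain synthetic haddock or water, so there is no cod sequence to switch it on. Signal above the blank will reflect TccCas13a and the guide under test. Run the series as planned, and rank the guides on their background-subtracted signals.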